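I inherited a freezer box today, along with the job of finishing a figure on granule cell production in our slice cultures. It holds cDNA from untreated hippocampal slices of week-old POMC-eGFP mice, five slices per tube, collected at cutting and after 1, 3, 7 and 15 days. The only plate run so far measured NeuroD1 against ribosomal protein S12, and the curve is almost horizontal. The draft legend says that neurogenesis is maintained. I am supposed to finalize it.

I cannot sign off on that legend. NeuroD1 is stage specific in the animal, but a cultured slice can lose roughly nine tenths of its granule cell production with hardly any change in that transcript. Perhaps maturing cells fail to switch it off, though that is untested. Nor can I count on multiplying glia to dilute it.

The remaining cDNA should go to DCX first and Hes5 second, since both follow the decline in untreated cultures. For each tube I will take ΔCt as target Ct minus S12 Ct, then compute 100 × 2^−(ΔCt − mean day 0 ΔCt). Luckily, someone saved tissue at cutting, because a later baseline would hide the early drop. My tentative expectation is about half by day 3 and 20–30% eventually, with actual production falling further.

The reporter gives me an independent check. I will image new cultures daily at fixed exposure and subtract background, keeping some slices unimaged until the end to test for bleaching. If fluorescence fades while NeuroD1 holds, NeuroD1 is rejected as our readout.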